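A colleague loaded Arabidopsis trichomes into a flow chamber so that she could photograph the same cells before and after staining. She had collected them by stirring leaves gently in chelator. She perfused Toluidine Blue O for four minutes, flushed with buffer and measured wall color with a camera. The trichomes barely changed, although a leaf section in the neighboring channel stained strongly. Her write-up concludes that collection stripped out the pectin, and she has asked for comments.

These trichomes were released by gentle stirring, yet they spent only four minutes in dye. Such cells should get about an hour, so their paleness is expected even with pectin in place. The section shows that the reagent works, but its walls are cut open. Bead-vortexed trichomes also stain within minutes, probably because damage gives the dye a way in, although that mechanism remains an inference.

She should refill the chamber with 0.01% (w/v) Toluidine Blue O, cover it against light and drying, and wait at least an hour before flushing. Because the necessary time is only roughly known, she should first follow cells through 5, 30, 60 and 120 minutes of exposure, with the lamp off between pictures. All later runs should use one duration beyond which no preparation gains pinkish purple cells.

Vortexed trichomes belong in the control channel, and some stirred ones should go into Ruthenium Red. If those redden, pectin is present. Her conclusion deserves a chemical test only if that stain and the lengthy perfusion both come out weak.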